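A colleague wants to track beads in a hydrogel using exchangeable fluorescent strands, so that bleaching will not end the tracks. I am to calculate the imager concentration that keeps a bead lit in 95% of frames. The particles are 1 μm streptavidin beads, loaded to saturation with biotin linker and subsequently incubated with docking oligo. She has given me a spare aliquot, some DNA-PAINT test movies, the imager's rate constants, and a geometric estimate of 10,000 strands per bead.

The calculation is short. A bead is lit with probability about 1 − exp(−Np), where p = c/(c + K_d), so I need Np near three. Everything hangs on N.

Her 10,000 looks cautious beside a nominal 3 × 10⁵, but this coating route can leave only hundreds of reachable sites. Using her estimate could leave the beads dark most of the time. Crowding is a possible but untested cause, and the evidence comes from a single product, so I need our own count. A bulk assay would include unreachable DNA, and extra linker or sonication is unlikely to help.

First I need movies of entire beads, so I will immobilize some and use HILO with astigmatism. I will start at 500 pM for 30 minutes with 100 ms frames, diluting if spots overlap. For k_on = 10⁶ M⁻¹ s⁻¹, that gives 0.9 events per site.

Next I will find the beads from their autofluorescence, extract the clouds with DBSCAN, remove distorted ones, and note what fraction cannot be told from background. Localizations in adjacent frames become one event unless they lie farther apart than the mean lateral uncertainty. Simultaneous events would spoil a dark-time analysis, so I will use event totals.

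Then I will simulate the acquisition over a range of N with our on-rate and off-rate, and map each bead's total back to N. That handles sites visited twice or never. The total divided by 0.9 should be close.

I will require a stable N from half the movie and from a second concentration, with far fewer events on noncomplementary beads. None of this exposes a wrong on-rate, so I will label the counts origami-equivalent and use that same rate in K_d = k_off/k_on.

Finally, c ≈ 3K_d/N. With a K_d of 1 μM, 300 sites would require 10 nM, whereas her estimate implies 0.3 nM. I will use the low end of our distribution.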